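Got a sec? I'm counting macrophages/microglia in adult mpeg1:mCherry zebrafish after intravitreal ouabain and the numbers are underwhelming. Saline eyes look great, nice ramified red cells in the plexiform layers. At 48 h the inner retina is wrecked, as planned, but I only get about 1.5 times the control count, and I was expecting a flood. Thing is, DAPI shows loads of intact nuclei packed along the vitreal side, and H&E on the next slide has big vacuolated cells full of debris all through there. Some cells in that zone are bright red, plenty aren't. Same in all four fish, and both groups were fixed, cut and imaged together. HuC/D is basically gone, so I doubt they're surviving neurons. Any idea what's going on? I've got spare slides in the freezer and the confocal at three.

Most likely you have your flood, but mCherry is only showing part of it. Big vacuolated cells full of debris look like macrophages, and at 24 to 72 h after ouabain only some of these express mpeg1:mCherry. Recruits may be slow to switch it on, or activated cells may turn it down. Your bright saline controls argue against a processing problem, but can't reveal this undercount, because essentially every leukocyte in healthy retina is red.

I'd stain spare slides from both groups for L-plastin (Lcp1), a pan-leukocyte marker, in far-red, with anti-mCherry in green if you have it from a different host. Block for 30 minutes in 5% serum with 0.1% Triton, then use primaries overnight at 4°C, starting around 1:500, and secondaries for an hour. To make three o'clock, try two hours of primary at room temperature on one pair. Include a no-primary injured section, because ingested debris autofluoresces.

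These are the possibilities, likeliest first:

1. They're macrophages with little or no reporter. They'll be L-plastin positive with engulfed material inside. Anti-mCherry may reveal dim ones, but don't assume it will close the gap. Count by L-plastin instead.
2. Some are neutrophils, though expect few at 48 h. These are also L-plastin positive, but smaller, often with lobed nuclei, so they wouldn't explain the big cells. Stain for Mpx, on neighbouring sections if both antibodies are rabbit, and subtract them if they're common.
3. Some are reactive Müller glia or early progenitors, since Müller glia also engulf debris. They'll be L-plastin negative, so check GFAP or glutamine synthetase alongside PCNA and leave them out.

If you can't stain in time, use today's slot for z-stacks of the vitreal zone at 1 µm steps, adding a higher gain pass for dim mCherry with matching control settings. If L-plastin isn't available or won't work, fall back on in situ hybridisation for lcp1 and mfap4. I wouldn't rely on 4C4 alone, as it can miss recruited cells.

When you recount, score every intact nucleus surrounded by L-plastin, red or not, ignoring engulfed pyknotic fragments. Record the fraction that is red at each time point, though it won't tell you which cells are resident or recruited. Normalise to retinal length along the base of the outer nuclear layer, because ouabain changes the thickness, and tally cells in the vitreous separately.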